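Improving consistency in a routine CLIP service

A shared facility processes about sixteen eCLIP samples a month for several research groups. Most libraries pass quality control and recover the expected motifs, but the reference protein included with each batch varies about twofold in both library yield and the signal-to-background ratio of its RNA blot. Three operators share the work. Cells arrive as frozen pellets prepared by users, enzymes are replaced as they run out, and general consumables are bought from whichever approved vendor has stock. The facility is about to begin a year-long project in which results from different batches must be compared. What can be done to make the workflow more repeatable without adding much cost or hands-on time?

I'd start with a single large batch of reference cells, crosslinked together and frozen as enough single-use pellets for the year. If the reference is currently prepared afresh, that may be much of your variation. Twofold in yield alone is modest for eCLIP, but the changing blot background deserves attention.

- Standardise RNase digestion next. Buy one lot, aliquot it, titrate it once and dilute it fresh. Fix the lysate protein concentration, volume, temperature and time.
- Reserve single lots of antibody, beads, ligase and nitrocellulose, and specify one low-binding tube. Run replacements alongside the old stock before switching.
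- Don't substitute membranes between vendors. Some retain more non-crosslinked RNA, which can raise blot background without necessarily changing peak enrichment. Compare products using crosslinked and non-crosslinked reference IPs split across them. Separately, check input libraries for foreign RNA from the membrane itself.
- Give users a short pellet protocol covering confluence, cell number, PBS removal and UV dose, typically 400 mJ/cm² at 254 nm. Check their crosslinkers with a meter.
- Have the operators agree on wash timing and a membrane cutting guide, and choose PCR cycles by qPCR.

To locate the remaining variation, have all three operators process one split lysate with shared reagents. Differences point to handling, while agreement points to pellets, reagents or day effects. Then chart reference qPCR Ct, blot ratio and unique reads against operator, membrane product and lot.

For the project itself, spread each comparison group across batches and operators, keep the size-matched inputs, and include batch in the analysis. Judge success by agreement in reference peak enrichment, which matters more than yield.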